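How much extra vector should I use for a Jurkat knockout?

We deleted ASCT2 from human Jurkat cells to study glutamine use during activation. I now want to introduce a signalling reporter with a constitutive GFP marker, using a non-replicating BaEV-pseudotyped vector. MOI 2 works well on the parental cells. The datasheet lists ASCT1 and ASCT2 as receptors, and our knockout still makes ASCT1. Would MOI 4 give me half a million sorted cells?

Best answer: Doubling the dose is the usual allowance for losing one of two receptors, but it assumes that they work about equally well. Human ASCT1 supports BaEV vector entry very poorly, despite supporting strong cell fusion. Your effective titre could be a thousandfold lower, leaving well under 1% of cells green.

Since you only need the reporter delivered, order it with VSV-G, which does not depend on ASCT2.

If you must use this stock, test several doses on your clone, with parental and untransduced controls and, ideally, cells lacking both transporters to establish background. Collect about 100 positive events per dose. Subtract background to obtain the positive fraction f, then calculate relative efficiency as r = −ln(1 − f)/MOI. Use f = 1 − exp(−r × MOI) only within the tested range.

Sorter input is yield ÷ (f × recovery). If f were 0.002 and recovery 50%, you would need 500 million cells. The evidence for the size of this penalty comes from a few engineered clones, so let your own pilot decide.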